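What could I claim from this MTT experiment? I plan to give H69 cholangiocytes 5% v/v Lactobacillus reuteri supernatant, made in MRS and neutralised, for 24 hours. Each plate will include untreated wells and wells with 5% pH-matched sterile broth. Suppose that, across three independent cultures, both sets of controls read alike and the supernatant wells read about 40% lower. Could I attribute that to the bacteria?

Best answer: Anything delivered in a rich carrier raises the question of whether the cells can withstand the carrier. If they can't, general damage gets credited to the substance under test. That happens with MRS on bronchial BEAS-2B cells, where about 3% can halve the signal, dilutions need to reach well below 1%, and a matched control at your dose would be too damaged to divide by.

For that error to arise, though, the broth must actually hurt the cells. H69 needs roughly ten times as much to lose half its signal, and in your scenario the broth wells equal the untreated ones at the exact dose and duration used.

The ordinary reading therefore holds. Divide the blank-corrected supernatant signal by the broth signal, give a confidence interval, and report that bacterial conditioning of the broth lowers the H69 MTT signal by about 40%.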